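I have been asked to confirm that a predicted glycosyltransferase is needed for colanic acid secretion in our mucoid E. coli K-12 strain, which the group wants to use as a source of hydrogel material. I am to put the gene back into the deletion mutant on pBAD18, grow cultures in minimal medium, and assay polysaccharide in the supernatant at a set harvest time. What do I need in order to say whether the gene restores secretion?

My first instinct is to add arabinose, read rescue from that flask, and call the uninduced flask my negative control. That could make me discard the right gene. With EAMY_2231, a putative glycosyltransferase of Erwinia amylovora, the uninduced plasmid restores secreted polysaccharide, while induction leaves it near the mutant level. A leaky promoter probably provides enough enzyme. The effect is established only for that gene, so I will design my K-12 experiment to catch rescue in either flask.

1. I will prepare minimal medium with glycerol as the carbon source. Glucose stays out because it represses the promoter.
2. I will split the mutant carrying the gene into cultures with no arabinose and with 0.2% (w/v). This is the step that matters most, and both cultures count as tests.
3. Under both conditions, I will grow the mutant with empty vector as my negative control and the wild type with empty vector as my reference.
4. I will harvest independent replicates at the set time and record polysaccharide and cell density. Any other phenotype gets both conditions too, since some traits need induction.
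5. If induced rescue is poor, I will grow the wild type carrying the gene or empty vector, with and without arabinose, and measure growth and polysaccharide per cell density. Should the induced gene lower either relative to the induced empty vector, failed induced rescue cannot reject the gene. That would tell me induction does harm, though not how.
6. If neither condition rescues, I will leave the gene undecided and try intermediate arabinose doses or its native promoter.

Otherwise I will use whichever condition rescues. If colanic acid reproducibly returns without arabinose and drops with it, I will report successful complementation and run that assay uninduced.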